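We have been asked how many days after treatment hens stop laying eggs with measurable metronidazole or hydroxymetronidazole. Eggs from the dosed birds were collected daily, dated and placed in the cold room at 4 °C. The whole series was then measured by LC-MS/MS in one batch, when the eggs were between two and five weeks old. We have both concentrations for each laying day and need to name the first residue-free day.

Do not take the first negative as the clearance day. A month of refrigeration can remove over half the metronidazole and about three quarters of its metabolite, so hens appear to clear early.

1. List each egg's storage time and temperature, and mark these negatives as inconclusive. Internal standards added at extraction cannot account for earlier losses.
2. Repeat the collection, homogenising each egg on arrival, assaying a portion and freezing single-use aliquots at −20 °C. This matters most, because both residues keep for a month frozen. Freezing the old eggs saves only what remains.
3. If refrigeration is unavoidable, multiply expected metronidazole by 0.40 and hydroxymetronidazole by 0.25 for a month's wait. Choose a method and validated calibration range reaching below both estimates, since the weakest eggs decide the answer.
4. Reassay stored aliquots in replicate against fresh standards and divide by the arrival result. The planning factors rest on limited evidence, so they need checking and must never be used to correct reported concentrations.
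5. Determine clearance from promptly assayed or frozen eggs, which reflect what the hens laid.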